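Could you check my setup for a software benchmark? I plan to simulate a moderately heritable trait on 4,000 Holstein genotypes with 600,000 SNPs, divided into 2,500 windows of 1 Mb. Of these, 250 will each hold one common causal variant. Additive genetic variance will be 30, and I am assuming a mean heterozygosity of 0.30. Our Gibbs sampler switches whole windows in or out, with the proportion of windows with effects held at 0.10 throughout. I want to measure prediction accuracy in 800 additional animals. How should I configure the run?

You can run this directly on all 600,000 SNPs.

A design with 150 SNPs per record causes trouble when the sampler has to estimate the proportion of windows with effects, P. In simulated cattle at that ratio, a model with one common effect variance includes nearly all windows even when just a tenth are causal. With a separate variance for each window, P hardly leaves its starting value. Someone who needed to learn P would have to test its recovery and might need a sparser panel.

Your sampler holds P at 0.10, which is exactly 250 out of 2,500. There is no estimate to inflate or get stuck, so the ordinary setup applies.

1. Simulate the trait, saving every animal's true breeding value. Keep the 800 validation animals out of the fitting.

2. Assign the SNPs to their windows and count the number, m, in each.

3. Give each SNP in an included window an inclusion probability of k/m, capped at one. Choose k = 2, which predicts slightly better than k = 10 at this density when P is fixed. For your average window of 240 SNPs, the probability is 1/120.

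4. Set the prior mean of the effect variance to Va/(H × P × W × k), where Va is additive genetic variance, H is mean heterozygosity and W is the window count. Your values give 30/(0.30 × 0.10 × 2,500 × 2) = 0.20.

5. Use a scaled inverse chi-square prior with four degrees of freedom and a scale of half that mean, 0.10. Either common or window-specific variances are an option with P fixed, so record which you choose.

6. Run the chains, check convergence, and correlate predicted with true breeding values in the validation animals. Repeat over several simulated traits.

Go ahead at full density, and describe the result as accuracy with the true proportion supplied.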